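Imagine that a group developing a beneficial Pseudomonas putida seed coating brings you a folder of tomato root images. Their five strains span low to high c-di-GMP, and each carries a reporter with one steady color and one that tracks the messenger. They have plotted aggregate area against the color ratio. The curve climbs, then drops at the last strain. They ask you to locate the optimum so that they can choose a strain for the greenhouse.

Notice that the whole downturn depends on the strain that expresses the reporter most. Perhaps excess c-di-GMP really does shrink aggregates. But the reporter itself may be breaking them up, in which case both coordinates of that point are unreliable, and the group is about to discard its strongest aggregator. Measuring in the steady color offers no protection, because the cells themselves have changed their behavior. Good performance in a flask does not settle it either.

So before fitting anything, have them remake all five strains with just constitutive GFP. These go on one set of plants and the reporter versions on another, with equal inocula and a common imaging time. Every area and count comes from the GFP plants, including those with no aggregates. Put most of the replication there, since size differences can be hard to resolve.

Now compare the versions, strain by strain, for area, number and compactness. Begin at the top of the range, because a well-behaved wild type validates only itself. If a pair differs, bring in constitutive mCherry to learn which construct is responsible.

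Where the pair agrees, draw outlines in the steady channel, subtract background from both colors, and divide responsive by steady. That strain earns a place on the curve, with its GFP area. Where the pair disagrees, give the GFP area and say that c-di-GMP on the root could not be reliably determined. Show readings from culture and the inoculation suspension separately, marked as indirect. To ask whether high c-di-GMP causes that strain's phenotype, express a phosphodiesterase from another species and look for rescue relative to empty vector.

I should add that the evidence for such disruption is qualitative and narrow, and heavy expression is an untested explanation. This reporter might pass. Still, you can only discuss an optimum if the downturn survives in the plainly labeled bacteria.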